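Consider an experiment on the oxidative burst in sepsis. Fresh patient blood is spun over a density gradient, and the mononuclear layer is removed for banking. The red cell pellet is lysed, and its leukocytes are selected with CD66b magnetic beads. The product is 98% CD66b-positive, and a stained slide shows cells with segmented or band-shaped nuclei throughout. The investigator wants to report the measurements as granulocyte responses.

That description is appropriate. CD66b purity can mislead when selection starts from the mononuclear layer of septic blood, because monocytic cells carrying a little CD66b can bind the beads and count as positive alongside granulocytes. These cells, however, came from the pellet. Monocytes remain at the interface, which was removed, and the nuclear shapes agree with a granulocyte preparation. The investigator should proceed as usual, measuring the burst promptly in equal numbers of viable cells with stimulated and unstimulated tubes. The results can be attributed to granulocytes, with the isolation procedure and purity stated.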